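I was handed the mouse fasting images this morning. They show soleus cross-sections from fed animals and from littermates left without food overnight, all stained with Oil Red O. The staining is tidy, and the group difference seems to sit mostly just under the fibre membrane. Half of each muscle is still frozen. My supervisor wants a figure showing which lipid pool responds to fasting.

First I need to stain that frozen tissue with BODIPY 493/503. Oil Red O skews signal towards the fibre edge, possibly by staining membranes and losing droplets in its background. A response across the whole fibre could therefore look just like this, however tidy the slides.

I will mount fed and fasted sections together, fix them, label fibre type and laminin, stain for 20 minutes in darkness, and image within a day at 488 nm excitation, noting the emission window. With one threshold, I will compute 100 × stained area / region area for the centre and for 2 and 5 µm borders, starting at 13 fibres per type per mouse. The test I need is the interaction between region and feeding state.

I am borrowing a warning from sparse human evidence, so I will run Oil Red O on neighbouring sections to see whether it holds in mice. BODIPY is not ground truth either. Until it or electron microscopy supports the pattern, my legend will describe staining only and admit that a central response may be hidden.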